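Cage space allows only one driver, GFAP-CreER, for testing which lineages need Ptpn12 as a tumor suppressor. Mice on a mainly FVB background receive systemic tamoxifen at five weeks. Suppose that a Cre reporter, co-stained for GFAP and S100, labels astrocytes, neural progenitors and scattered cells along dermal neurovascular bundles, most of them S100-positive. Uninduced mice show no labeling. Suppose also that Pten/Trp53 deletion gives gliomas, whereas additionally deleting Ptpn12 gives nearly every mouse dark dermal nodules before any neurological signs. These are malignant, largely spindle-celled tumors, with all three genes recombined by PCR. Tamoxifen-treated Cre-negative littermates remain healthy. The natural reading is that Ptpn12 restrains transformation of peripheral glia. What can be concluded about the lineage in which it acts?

The healthy littermates argue against tamoxifen alone, the uninduced reporter argues against leak, and the comparison with Pten/Trp53 ties the nodules to losing Ptpn12. PCR says Cre acted in the tumor cells or their ancestors, but doesn't say what those were. For that we're leaning on GFAP, which earned its reputation as a glial driver in the brain, and these tumors are in skin.

Most labeled cells there are S100-positive and lie along neurovascular bundles, so Schwann cells are plausible, and spindle cells would fit. But some labeled cells are S100-negative, and a small, susceptible population could easily seed tumors in every mouse. Melanomas and many sarcomas are spindled too.

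Why are the nodules dark, though? An ordinary nerve sheath tumor is pale. Melanin would suggest melanoma or a melanotic Schwann cell tumor, except that FVB mice are albino and lack functional tyrosinase. Unless the remaining background has restored pigment, which their coats would show, the color is much more likely to be blood.

A nerve sheath tumor can bleed, but dark nodules in nearly every mouse suggest something intrinsic to the tumor. A bloody, malignant, spindled dermal tumor could well be angiosarcoma, and those bundles contain vessels as well as nerves. The S100-negative minority might therefore include endothelium.

We can test that without more cages. I'd stain the existing tumors for CD31 and ERG alongside SOX10, asking whether the malignant cells themselves are endothelial. I'd also co-stain induced, tumor-free reporter skin for ERG, to see whether the driver reaches endothelium before transformation.

For now, Ptpn12 suppresses tumors in some GFAP-CreER-targeted population when Pten and Trp53 are also lost. I wouldn't assign that role to peripheral glia, and my leading candidate, pending those stains, is endothelium.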